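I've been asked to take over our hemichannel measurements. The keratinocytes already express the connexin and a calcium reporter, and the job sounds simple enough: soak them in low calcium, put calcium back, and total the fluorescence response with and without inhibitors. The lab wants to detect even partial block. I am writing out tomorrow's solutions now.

The natural choice is minimal calcium for maximal opening, but that can sacrifice the delayed wave that follows the brief spike and provides most of my total. A soak at 20 µM can wipe it out, making partial block hard to see. I'll start at 60 µM for 15 minutes, restore 2 mM, and watch ten minutes for both phases. Since the cutoff is uncertain, I'll also try neighboring concentrations with and without blocker, keeping whichever retains the wave and separates the pair best.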